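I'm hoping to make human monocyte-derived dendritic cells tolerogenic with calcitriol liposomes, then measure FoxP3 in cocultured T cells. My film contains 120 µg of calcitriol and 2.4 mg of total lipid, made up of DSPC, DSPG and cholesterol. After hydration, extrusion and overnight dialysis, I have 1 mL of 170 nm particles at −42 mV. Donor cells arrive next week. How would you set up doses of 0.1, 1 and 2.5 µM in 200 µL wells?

I would spend this week remaking the liposomes with DOPC. Saturated DSPC with cholesterol leaves you about 2% of the calcitriol, whereas unsaturated DOPC leaves about 60%. Your size and charge readings would look normal either way, and moving to cationic DPTAP would gain you no drug.

1. Plan with µM = 2.4 × input in µg × retained fraction / volume in mL. Full loading would suggest 288 µM, but your present batch is probably near 6 µM. DOPC should give about 170 µM.
2. Check the top dose. It would take over 80 µL of your present stock per well, with all its lipid, compared with about 3 µL of the new one.
3. Quantify drug and lipid by reversed-phase HPLC before extrusion and after dialysis, since my percentages have not been broadly verified. Calculate each recovery as 100 × after / before, adjusting for volume. Good lipid recovery with little drug means poor loading.
4. Set all three doses from the measured content, and run free calcitriol and lipid-matched empty liposomes beside them.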